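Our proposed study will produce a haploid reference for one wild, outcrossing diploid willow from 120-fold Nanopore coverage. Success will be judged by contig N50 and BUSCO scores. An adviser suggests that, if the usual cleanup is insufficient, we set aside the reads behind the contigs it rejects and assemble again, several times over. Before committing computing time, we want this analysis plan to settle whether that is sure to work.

Expected outcome. Without reassembly, a single purge_dups pass can leave redundant allelic contigs, and the retained contigs are never rebuilt. For Flye assemblies of tunicate genomes around 60 Mb with deep Nanopore coverage, the answer is yes: repetition removes all flagged haplotigs, and contiguity typically increases early. For willow it is not assured, because the genome is larger and real repeats or recent duplicates could be discarded. Superiority over re-purging and joining is also untested.

Procedure. If duplication stays high after one purge, we will align reads uniquely to the full draft, haplotigs included, using LAST and last-split. We will delete haplotig reads, assemble from nothing, and flag again with reviewed depth cutoffs, continuing until no haplotigs are reported. All rounds will be retained.

Decision. Setting aside rounds that sacrifice completeness, we will nominate the one best reconciling N50 with few duplicated BUSCOs, regardless of order. Since BUSCO can overlook lost repeats, we will map every original read, reverting or restoring reads where joins are unspanned or depth newly doubles. We will publish the nominee if it betters the identically scored, re-purged first draft before joining, and otherwise publish that draft.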